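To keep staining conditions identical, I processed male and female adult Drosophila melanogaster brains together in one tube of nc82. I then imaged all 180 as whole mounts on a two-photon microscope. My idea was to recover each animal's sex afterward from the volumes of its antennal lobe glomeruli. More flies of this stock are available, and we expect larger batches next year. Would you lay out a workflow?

A quick sort by glomerular size could put something like one brain in seven in the wrong group, when almost none need be. Better evidence sits in protocerebral regions that ignore the usual compartment borders. Their combined volume is about 40% greater in males, placing the sexes roughly six standard deviations apart if their spreads are similar. Ideal accuracy at separation d is Φ(d/2), with Φ the standard normal cumulative distribution, which here exceeds 99%.

1. Make a reference set of known sex and image it with your two-photon settings. Give both primary and secondary antibodies two to three days each at 4°C.
2. Learn the three best cues from depth-matched single slices, which need no registration. Males have an expanded ring around the mushroom body peduncle, a thicker arch over the central complex, and a bulkier lateral junction joining the two.
3. Check the pars intercerebralis region at the dorsal midline, which is also larger in males.
4. Let enlargement of DA1 and the medial gamma lobe tips support a male call. Largely disregard female-enlarged regions, which are subtler and less dependable.
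5. Test yourself blind on additional brains of known sex. Visual accuracy has been documented by only one laboratory, and your optics need their own check. Anything beyond an occasional miss should send you back to landmarks, dorsal damage and antibody penetration.
6. Score the pooled brains, flagging damaged or dim ones as uncertain.

For next year's batches, you can automate this. Nonrigidly register about 40 known brains per sex to a template averaged from both sexes. Run voxelwise t tests on the Jacobian determinants, which measure local volume, and permute the labels to set a threshold giving a brain-wide error rate of 0.05. Classify by total volume inside the resulting male-enlarged mask, and validate on brains that played no part in building it.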